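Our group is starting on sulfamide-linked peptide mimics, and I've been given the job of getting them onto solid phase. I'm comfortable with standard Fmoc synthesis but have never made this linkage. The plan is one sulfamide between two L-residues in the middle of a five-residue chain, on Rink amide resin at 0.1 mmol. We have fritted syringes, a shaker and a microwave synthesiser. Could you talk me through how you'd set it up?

I'd build three residues by Fmoc, then add the other two as a preactivated sulfamoyl fragment made in solution. The sulfamide joins two amino groups, so chain direction reverses and ordinary Fmoc elongation stops there.

Make the fragment's 4-nitrophenyl sulfamate using 4-nitrophenyl chlorosulfate at −78 °C. Shake 3 equivalents with the deprotected resin and 6 of DIPEA in dry DMF overnight in a syringe. Try 10 µmol first, checking by Kaiser test and test cleavage with LC-MS. Repeat if incomplete, then cleave with TFA, TIS and water (95:2.5:2.5) for two hours.

Keep the microwave for the earlier couplings, since hot base encourages cyclisation and epimerisation, which shows as a second peak of the same mass. If the resin step stalls, form the sulfamide in solution, preferably by coupling a sulfamoyl chloride cold, as heating a sulfamoyl oxazolidinone with base may epimerise either residue. If you need normal chain direction, use an aza-sulfuryl residue instead.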